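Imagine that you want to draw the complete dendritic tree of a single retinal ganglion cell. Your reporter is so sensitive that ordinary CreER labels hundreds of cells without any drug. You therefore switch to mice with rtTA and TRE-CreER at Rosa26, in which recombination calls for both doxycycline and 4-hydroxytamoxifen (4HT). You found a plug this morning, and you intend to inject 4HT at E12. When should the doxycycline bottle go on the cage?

Most of you will say E10, allowing two days to make the protein. The answer is about E3. A Tet-responsive promoter that goes unused in the early embryo can lose its ability to turn on, probably through epigenetic silencing. Wait beyond roughly E5 and you should expect empty or nearly empty retinas. Could you inject more 4HT? You could, but it only activates CreER that is already there.

Why not begin at conception, then? Some cells would recombine without 4HT, and you would no longer know when they were labeled. That is why we aim for E2–E4.

Try 1 mg/mL in the water from E3 through E13, and inject once at E12. Adjust the 4HT between litters until you get 1–50 cells per retina, accepting that about a third may have none. Keep some litters on doxycycline alone to see your background.

Remember that this window comes from limited work in the retina, and the mechanism is inferred. In another tissue or at another locus, compare early and late starts yourself.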